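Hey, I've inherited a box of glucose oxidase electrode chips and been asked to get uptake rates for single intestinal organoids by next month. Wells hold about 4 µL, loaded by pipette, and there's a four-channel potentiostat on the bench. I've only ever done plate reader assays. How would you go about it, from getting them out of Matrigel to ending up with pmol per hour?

I'd measure glucose depletion in low-glucose buffer, running three organoids and one blank at a time.

Release them in cold Cell Recovery Solution for 20 to 30 minutes, wash, and pick intact ones with a BSA-coated wide-bore tip. Photograph them for size and allow 30 minutes' recovery at 37 °C. Wash three times in HEPES-buffered saline with 200 µM glucose, since culture medium carryover would swamp the measurement.

Check the chips first, because old enzyme fades. Most platinum designs run at about +0.6 V against Ag/AgCl. Let the current settle, then calibrate from 0 to 500 µM in still, warm buffer, before and after each session. The electrodes detect enzyme-made peroxide, which can accumulate in still wells and hide uptake, so run full-length 4 µL blanks, ideally with an enzyme-free electrode to track it.

Load one organoid in 4 µL, cover against evaporation, and record for one to two hours. If blanks read true and peroxide stays small, convert current to concentration and fit the steady decline. Uptake in pmol/h is the blank-corrected fall in µM/h times the volume in µL, so 10 µM/h gives 40 pmol/h. These rates suit comparisons but will understate uptake at physiological glucose.

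If peroxide builds up, try catalase and recalibrate, or record for several hours and model glucose and peroxide together. If the decline is too small, pool five organoids. Check a few wells with Glucose-Glo on your plate reader, which is also your fallback if the chips are dead or modelling would take too long.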